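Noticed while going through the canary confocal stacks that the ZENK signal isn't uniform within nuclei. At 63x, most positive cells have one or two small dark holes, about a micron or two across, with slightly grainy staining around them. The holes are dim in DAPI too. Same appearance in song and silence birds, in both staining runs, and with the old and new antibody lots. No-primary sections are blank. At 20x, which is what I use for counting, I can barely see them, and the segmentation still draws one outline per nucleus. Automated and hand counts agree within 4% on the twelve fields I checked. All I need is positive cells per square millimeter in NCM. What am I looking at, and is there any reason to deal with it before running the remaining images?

Those are almost certainly nucleoli, and you can run the remaining images as they are. Nucleoli are packed with RNA and protein but contain relatively little DNA, so they look dim in DAPI, and transcription factors such as ZENK are largely excluded from them. One or two per nucleus, each a micron or two across, is just what you'd expect in neurons. The surrounding graininess is also normal at 63x, reflecting uneven distribution of the protein plus some photon noise.

You've already done the checks that matter. The appearance is consistent across groups, runs and antibody lots, each nucleus gets one outline, and agreement within 4% of hand counts is good. Since you're measuring positive cells per square millimeter, a small unstained patch inside a correctly detected nucleus doesn't change the result.

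Keep your 20x acquisition and segmentation settings fixed, draw the NCM boundaries consistently, and carry on. There's no need to restain or add a hole-filling step.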